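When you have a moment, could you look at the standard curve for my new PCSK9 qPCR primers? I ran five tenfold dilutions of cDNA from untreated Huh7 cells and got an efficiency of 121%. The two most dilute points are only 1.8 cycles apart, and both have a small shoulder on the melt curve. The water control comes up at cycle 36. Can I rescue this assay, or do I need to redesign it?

You can probably rescue it. The likeliest cause is primer-dimer, which adds signal when template is scarce and makes your dilute points come up early. Tenfold steps should be about 3.3 cycles apart, so that 1.8-cycle gap flattens the slope and inflates the efficiency.

First, refit using only the three most concentrated points. A slope between about -3.1 and -3.6 (90 to 110% efficiency) suggests the assay works in that range. Then overlay the melt curves and run the water, most dilute and most concentrated reactions on a 3% agarose gel.

- If the water product is short and melts with the shoulder, usually below the main peak, it's primer-dimer. Try 100, 200 and 300 nM of each primer across a 60 to 64 °C annealing gradient with a hot-start mix. Choose the cleanest condition that barely delays the real product.
- If it matches the PCSK9 product in size and melting temperature, you have contamination. Replace the water, mix and primer dilutions, and set up away from where you open amplified plates.
- If the refit is still high and the first interval is compressed too, reverse transcription carryover may be inhibiting the top standard. Dilute the cDNA at least fivefold.

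Three points are too few for final validation, so repeat with five or six threefold or fourfold dilutions in triplicate, including water and no-RT controls. Look for 90 to 110% efficiency, R² of at least 0.98 and a single melt peak. The water should be negative or at least five cycles later than your weakest sample.

If you're planning knockdown, make sure the clean range extends far enough, since a 90% reduction adds 3.3 cycles. Huh7 cells given a statin or lipoprotein-depleted serum for 24 hours make more PCSK9 RNA and provide a useful standard with a wider range.

I'd redesign only if the shoulder persists at your samples' concentrations. In that case, test two or three pairs spanning an exon junction, with 80 to 150 bp products and minimal 3' complementarity.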